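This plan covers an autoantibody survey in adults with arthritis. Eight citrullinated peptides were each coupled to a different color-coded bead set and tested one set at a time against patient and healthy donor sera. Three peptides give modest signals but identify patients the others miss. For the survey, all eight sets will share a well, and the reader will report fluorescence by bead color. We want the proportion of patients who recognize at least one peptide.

We will keep all eight peptides and count patients exceeding any bead's cutoff, using healthy donors to set overall specificity. Pooling can erase modest responses when different peptides are interspersed on one surface, probably because an antibody's second arm cannot find a matching neighbor. Here each bead carries only one kind of peptide, so sharing the liquid leaves two-armed binding intact, and the coverage already measured should carry over. Experience with combined assays varies among laboratories, so routine validation will compare some sera on single and combined bead sets.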